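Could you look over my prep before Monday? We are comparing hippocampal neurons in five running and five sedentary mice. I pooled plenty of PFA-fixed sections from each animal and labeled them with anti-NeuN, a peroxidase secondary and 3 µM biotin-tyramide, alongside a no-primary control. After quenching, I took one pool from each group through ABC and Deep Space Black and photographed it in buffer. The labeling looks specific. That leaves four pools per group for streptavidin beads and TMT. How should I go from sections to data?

Plan for five per group, because the black pools belong in the experiment too. You might expect their avidin to block capture, but tissue stained this way remains usable after harsh lysis, probably because avidin unfolds and releases the tissue-bound biotin. Using only four would raise your standard errors by about 12%.

1. Sonicate all ten pools and the control individually in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate. Give them a full hour at 99 °C, since gentler extraction is unvalidated for stained tissue.
2. Clear the lysates, match protein amounts, reduce and alkylate.
3. Capture on streptavidin at 2% SDS, wash, and digest on the beads.
4. Randomize the digests to individual channels, noting the two stained ones.
5. Check that both join their own groups in PCA and a clustered heatmap. Also compare raw channel totals, and see whether stained-to-unstained log ratios exceed the scatter among unstained mice.

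If you find a consistent offset, fit a staining covariate or drop those pools. Support for this approach is limited to milligram protein inputs, so try stained and unstained spare tissue first if your yields will be much lower.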